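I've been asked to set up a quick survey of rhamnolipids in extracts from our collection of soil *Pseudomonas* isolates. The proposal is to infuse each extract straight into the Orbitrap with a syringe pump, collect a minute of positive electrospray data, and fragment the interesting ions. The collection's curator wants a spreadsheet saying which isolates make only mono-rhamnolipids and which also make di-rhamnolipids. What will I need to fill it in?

I'll need a column for at least some of these samples. Infusion delivers everything together, so I can't use retention to ask whether two ions come from separate compounds.

My concern comes from reversed-phase LC-MS of an Arctic *Pseudomonas*. Its extracts give minor di-rhamnolipid ions, complete with network connections, at the retention times of the corresponding mono-rhamnolipids. The isolated material is mono-rhamnolipid by NMR. Sugar attachment during spraying is the likely explanation, though scarce real di-rhamnolipid isn't excluded. The effect isn't established for my isolates or for infusion, but I have no grounds to consider them immune.

The Orbitrap's mass accuracy won't decide it, nor will rhamnose losses in MS/MS. Both could look perfect for an ion assembled in the source. I also mustn't treat the heavier ion as the parent by default, since that could remove an isolate's real main product from the spreadsheet.

Here is the order I'll work in.

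1. I'll use infusion to shortlist extracts with rhamnolipid ions, noting pairs separated by 146.058 Da.
2. I'll set up a reversed-phase gradient that resolves mono- and di-rhamnolipid standards.
3. I'll run the mixed standards and every extract with a candidate di-rhamnolipid, at comparable mono-rhamnolipid loads.
4. I'll overlay the C10-C10 sodium adducts, 527.319 and 673.377. Some 673 beneath the resolved mono standard would tell me that our instrument creates it.
5. I'll compare retention for the other pairs with matching chains too.
6. If an important peak remains doubtful, I'll purify it and look for the single anomeric signal of a mono-rhamnolipid, around 4.6–4.8 ppm for proton and 99–100 ppm for carbon.

An isolate gets a di-rhamnolipid entry when it has a distinct peak at the standard's retention time. If its weak heavier signal sits solely under the mono peak, I'll enter "mono-rhamnolipid detected; heavier ion a suspected artifact."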